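An assay's own ingredients can alter the rate it reports. To follow metal export, researchers load bacteria with an isotope and add plenty of unlabelled metal. An overloading dose can slow the label's exit, possibly by inhibiting cells or diluting the tracer, so the rate needn't apply to undisturbed bacteria.

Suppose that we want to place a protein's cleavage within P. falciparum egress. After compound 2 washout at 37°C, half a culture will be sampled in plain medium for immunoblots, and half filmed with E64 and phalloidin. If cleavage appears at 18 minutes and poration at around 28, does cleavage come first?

One time comes from cells given an active additive, which may have reset their clock.

| Bacteria | Parasites |
|---|---|
| Unlabelled metal | E64 |
| Label loss | Phalloidin entry |
| Slowed export reading | Possibly late poration |

The order can't be inferred. Untreated cells may have porated and burst before 18 minutes, so a consequence of egress could be mistaken for its trigger.

E64 can roughly double the time to vacuole rupture and poration, as well as obscuring differences between lines. The cause is unknown and labs' results vary, so check locally. Film without E64, in the medium used for the blots, starting within 4.5 minutes. Choose sampling times from a 30-minute pilot, using host rupture as an upper bound if poration is too brief to see. Keep E64 in a separate arm to test for the delay.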